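Two groups can look alike because the method of observing them has changed both. In a misshapen yeast mutant, the actin reporter Lifeact can itself partly restore shape, probably by altering actin dynamics. Supplemented and unsupplemented cells then both begin partly rescued, which may conceal the supplement's benefit.

In stem-cell-derived heart cells, electrical pacing standardises the beating rate but can conceal inherited differences in beat duration, probably by firing before starting voltages drift apart. In each case, a negative result calls for looking again without the aid.

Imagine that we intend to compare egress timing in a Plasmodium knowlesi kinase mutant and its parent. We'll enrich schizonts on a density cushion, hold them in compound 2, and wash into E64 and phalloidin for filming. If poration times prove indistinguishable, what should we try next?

Ask what both groups received that acts on the event being timed, because a shared treatment needn't affect them equally. E64 stands where the reporter and the pacing stood, and poration time is the trait that might be levelled. We could wrongly declare the kinase irrelevant.

The analogies don't give the direction of the shift. That comes from P. falciparum, where E64 can delay vacuole rupture and poration about twofold, by an unknown route, and may mask a fast mutant. Even there, labs report mixed results, so in P. knowlesi we have only a suspicion to test.

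Repeat without E64, matching the hold between lines and filming as soon after washout as possible. Choose the window from a drug-free pilot of at least 30 minutes, and count cells already burst in the opening frame. Run E64 as a separate arm. Across independent experiments, masking should appear as a mutant-minus-parent difference that shrinks when E64 is present.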